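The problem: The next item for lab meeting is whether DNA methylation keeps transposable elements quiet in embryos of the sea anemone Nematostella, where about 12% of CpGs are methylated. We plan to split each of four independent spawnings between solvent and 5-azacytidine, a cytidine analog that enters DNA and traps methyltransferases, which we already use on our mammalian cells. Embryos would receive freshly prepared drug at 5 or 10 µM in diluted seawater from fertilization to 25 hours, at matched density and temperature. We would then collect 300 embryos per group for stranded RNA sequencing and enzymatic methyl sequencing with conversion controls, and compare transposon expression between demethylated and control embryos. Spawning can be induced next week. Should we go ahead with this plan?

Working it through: Let's see what has to hold for that last comparison to exist. Split spawnings take care of parentage, density and temperature are matched, and 12% methylation is ample to measure a fall with conversion controls. Three hundred embryos should supply enough material. But the plan calls the treated embryos demethylated, and our reason for expecting that comes from mammalian cultures.

There, the cells import azacytidine, phosphorylate it, convert a fraction to the deoxy form and build it into DNA. Only then does it trap the enzyme, with methylation falling over later divisions. Replication is no obstacle in our embryos, which divide many times in 25 hours. Supply could be, though. Eggs are generally provisioned with nucleotides and the machinery to make more, so drug entering from seawater may contribute very little to new DNA. A maternal stock of methyltransferase could absorb what trapping does occur. The compound also hydrolyses within hours, so preparing it fresh does not ensure a day's exposure.

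Could we just raise the dose? Much of the incorporated azacytidine goes into RNA, and trapped enzymes damage DNA, so we might get sick or delayed embryos before demethylated ones. Either condition could alter transposon expression by itself. Our methyl sequencing would expose the failure, but only after we had paid for the whole experiment.

An inhibitor that needs no metabolic activation or incorporation avoids most of this. I know GSK-3484862 as a non-nucleoside inhibitor of mammalian DNMT1, and conservation of that enzyme makes it a reasonable candidate here, though it too needs testing. I cannot be sure that azacytidine will fail, but I consider the risk substantial.

So I would not launch the full plan. Let's use next week's spawning for a small dose series of GSK-3484862 beside solvent and our two azacytidine doses, and measure global methylation at 25 hours by shallow enzymatic sequencing. We should commit the four spawnings and the RNA sequencing only to a treatment that removes most methylation while leaving development on schedule.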